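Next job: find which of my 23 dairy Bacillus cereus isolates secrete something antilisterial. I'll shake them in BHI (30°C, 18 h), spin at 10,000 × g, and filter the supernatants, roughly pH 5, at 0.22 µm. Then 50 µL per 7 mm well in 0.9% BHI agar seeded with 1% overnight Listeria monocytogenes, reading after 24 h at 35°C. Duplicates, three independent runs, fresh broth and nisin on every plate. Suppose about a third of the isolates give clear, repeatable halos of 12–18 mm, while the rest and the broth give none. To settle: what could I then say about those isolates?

Well diffusion is mostly used for antibiotics and for bacteriocins from lactic acid bacteria. It relies on the sample being free of growing cells, on the active substance surviving and moving through agar, and on the spent medium not being inhibitory itself. Your filtration deals with the first, since it removes both B. cereus cells and spores.

Acidity deserves a look, because fresh broth doesn't control for a supernatant at pH 5. To produce a 12–18 mm halo, though, the acid would have to keep the agar inhibitory for several millimetres beyond the well. Lactic cultures in sugar-rich MRS can do that, but BHI has only about 0.2% glucose, yielding roughly a few tens of millimolar acid at most. Your 50 µL spreads into several times its volume of buffered, near-neutral agar, and Listeria can grow even around pH 5. The inactive supernatants, at about the same pH, also serve as spent-medium controls. Acid is therefore a very unlikely explanation.

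B. cereus also secretes plenty of protease, which could destroy an inhibitory peptide before you test it, and some inhibitors appear only later in growth or on solid medium. Such losses could well hide a few producers, but they cannot create halos, so they limit only what you can say about the negatives.

You could say that those seven or eight isolates release a diffusible substance into cell-free supernatant that inhibits this L. monocytogenes strain under your culture conditions. The others showed no detectable activity in this assay. The halos don't establish that the substance is a bacteriocin, that it kills, or that it is made in milk. Testing the positives after protease treatment, heating and neutralization would begin to characterize it, but your screen already answers the question you set.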